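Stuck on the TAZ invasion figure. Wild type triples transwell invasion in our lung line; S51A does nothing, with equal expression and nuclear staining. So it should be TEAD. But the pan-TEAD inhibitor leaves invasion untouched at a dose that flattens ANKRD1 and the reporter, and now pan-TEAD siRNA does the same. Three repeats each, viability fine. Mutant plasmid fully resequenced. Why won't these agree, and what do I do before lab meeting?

My best bet is that S51A breaks something besides TEAD binding. The mutant shows that invasion needs that part of TAZ, whereas the inhibitor and siRNA test TEAD itself, and both argue against it. Another partner may use the same surface, or the substitution may alter local folding or modification. The equivalent YAP mutation, S94A, can also weaken association with serum response factor (SRF) in mammary cells. That may not hold for TAZ in lung cells, but it makes SRF a sensible first candidate.

The main alternative is that a little TEAD activity is enough. ANKRD1 and the reporter may be unusually sensitive, siRNA leaves some protein, and palmitate-pocket inhibitors suppress only part of the TEAD program. Timing could also contribute, since stable TAZ cells may already have an invasive state or secreted proteins that outlast a short treatment.

The most useful quick experiment is to combine siRNA and inhibitor for 72 hours, then run the transwells with drug in both chambers, using vector, wild type and S51A. If you can, start the blockade before introducing or inducing TAZ. Blot for TEAD, and measure a few TAZ-induced invasion genes alongside ANKRD1. If invasion falls, residual activity or timing was the problem, and the single treatments run in parallel will tell you which. Also look at your existing raw counts, because increased invasion in treated vector cells would suggest that TEAD normally represses it.

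If invasion survives, try SRF siRNA and compare SRF co-IP with wild type and S51A. SRF loss can slow migration by itself, so judge the TAZ effect against vector cells given the same siRNA. Also test an independent interface mutant, such as one at F52 or F53, confirming lost TEAD binding by co-IP. One that still drives invasion would be strong evidence for TEAD independence, while an inactive one would be ambiguous. The longer-term steps are CRISPR removal of the expressed TEADs and a comparison of wild-type and S51A interactors by mass spectrometry, followed by knockdown of the candidates.

For lab meeting, you already have enough. Show the mutant, inhibitor and siRNA results together, with ANKRD1 and the reporter beside them, and title the slide "TAZ-driven invasion requires S51 but resists TEAD inhibition." Present the combined blockade as the next test, and hold off calling it either TEAD-dependent or TEAD-independent.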